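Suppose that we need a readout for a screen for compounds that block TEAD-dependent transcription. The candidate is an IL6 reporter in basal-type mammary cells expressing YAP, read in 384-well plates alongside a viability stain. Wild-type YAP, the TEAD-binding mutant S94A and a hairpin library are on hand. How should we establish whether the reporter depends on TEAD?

Cell death masquerading as inhibition is the familiar concern, and the viability stain addresses it.

More consequential is whether a supposedly selective alteration can certify a mechanism. One structural element often supports several activities, which disappear together. Thus a cysteine replacement in the enzyme AMPK also erases a self-added phosphate, possibly by preventing oxidation during bacterial expression, and its poor drug response invites the wrong diagnosis.

A dark S94A well could similarly launch a screen against the wrong pathway. The mutation weakens YAP's association with serum response factor as well as TEAD, and prevents IL6 induction even though removing TEAD enhances it.

Validate by depletion instead. Test vector and wild-type YAP with control hairpins or hairpins covering every expressed TEAD, and require CYR61 and ANKRD1 to drop. If YAP still induces the reporter, as the native gene predicts, reject it and put an ANKRD1 readout through the same test.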